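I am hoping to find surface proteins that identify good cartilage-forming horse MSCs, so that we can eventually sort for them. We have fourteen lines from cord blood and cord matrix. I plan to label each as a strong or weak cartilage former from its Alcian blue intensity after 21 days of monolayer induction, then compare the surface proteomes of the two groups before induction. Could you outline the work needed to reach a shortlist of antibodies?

Alcian blue at pH 1 binds sulfated glycosaminoglycans, which are made inside cells and are not unique to cartilage. Equine cord matrix monolayers stain intracellularly and look about as blue as cord blood monolayers, whose stain is extracellular. In 3D, however, cord matrix cells make little cartilage matrix and cord blood cells make plenty. Your strong group could therefore contain poor producers, and every protein comparison would inherit that error. Getting the labels from 3D culture matters most.

1. Set aside uninduced cells from each line for proteomics, at the passage you will test.

2. If you run the monolayers, record whether the stain is inside or outside the cells. Do not use that as the label, because cell-associated blue may reflect cord matrix origin without reflecting capacity.

3. Seed replicate 5 × 2 mm type I/III collagen sponges with 500,000 cells in 20 µl apiece, and allow 1 hour at 37 °C.

4. Give them 28 days at 21% oxygen in incomplete chondrogenic medium supplemented with 50 ng/ml BMP-2 and 10 ng/ml TGF-β1. Include sponges without growth factors for every line.

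5. Evaluate safranin O staining and type II collagen protein together with Col2a1, Acan and Sox9 mRNA. Use type I collagen to assess fibrous matrix and alizarin red to assess mineralization.

6. Assign strong and weak labels from the cartilage matrix in those sponges, and fix them before opening the proteomic data.

7. Compare protein abundance with tissue source included in the analysis. Expect the labels largely to follow source, so a simple two-group comparison will also pick up proteins that merely distinguish cord blood from cord matrix.

Order antibodies against the proteins that best track matrix production in the sponges, giving priority to those that still track it after source is accounted for.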